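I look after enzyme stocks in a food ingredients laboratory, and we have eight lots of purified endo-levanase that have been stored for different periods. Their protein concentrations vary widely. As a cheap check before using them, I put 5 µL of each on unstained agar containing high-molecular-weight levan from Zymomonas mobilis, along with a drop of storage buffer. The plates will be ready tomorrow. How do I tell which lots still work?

Look for any change from the buffer spot, whether the agar has become more opaque or more transparent. Limited cutting can make levan agar turbid, and clearing seems to need more extensive digestion. A concentrated lot might therefore leave a transparent centre inside a milky ring, while a dilute but sound lot might leave only a milky patch. Requiring clearance could make you throw away good enzyme.

Note the two appearances separately, then sample the altered areas, their edges, the buffer spot and remote agar. Melt these plugs at 100°C and separate 0.5 µL portions by silica thin-layer chromatography, using levan, fructose, sucrose, 1-kestose and nystose as references. A series of oligosaccharides missing from the buffer and remote samples supports surviving endo-activity.

The visual pattern has only been described for one enzyme with one levan, and the dose needed for clearing is unknown. Check your first plate chromatographically, including any unchanged spots, before adopting a pass rule. To quantify what remains in each lot, measure initial reducing-sugar release per milligram of protein.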